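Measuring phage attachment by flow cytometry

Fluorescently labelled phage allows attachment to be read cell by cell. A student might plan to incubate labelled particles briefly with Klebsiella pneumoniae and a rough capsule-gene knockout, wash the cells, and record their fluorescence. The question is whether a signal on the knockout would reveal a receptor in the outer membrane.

A cytometer reports that phage is on a cell without showing what holds it there, and a rough cell may still carry large polysaccharide. In strain K7, the ΔwcaJ mutant has such material and adsorbs most of phage GH-K3 over an hour, although a mutant of similar appearance barely adsorbs any. This behaviour is known from free-phage counts and is not uniform across laboratories. The titration design is therefore the place to start, with fluorescence checked against supernatant titres in the student's own system.

Test two or more different capsule mutants after both 10 and 60 minutes at 37°C. For the titrations, use 2 × 10⁹ CFU/ml, 100 cells per phage and a cell-free control. Read the wild type before progeny emerge, and set fluorescence gates with phage-free cells.

Purify polysaccharide from any mutant that binds, and compare its size profile with the parent's using 12% SDS-PAGE and alcian blue. Where large polymer survives, first try a capsule-specific depolymerase, watching for joint loss of band and signal. Assign a non-capsular receptor when cells chemically shown to lack capsule still bind.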